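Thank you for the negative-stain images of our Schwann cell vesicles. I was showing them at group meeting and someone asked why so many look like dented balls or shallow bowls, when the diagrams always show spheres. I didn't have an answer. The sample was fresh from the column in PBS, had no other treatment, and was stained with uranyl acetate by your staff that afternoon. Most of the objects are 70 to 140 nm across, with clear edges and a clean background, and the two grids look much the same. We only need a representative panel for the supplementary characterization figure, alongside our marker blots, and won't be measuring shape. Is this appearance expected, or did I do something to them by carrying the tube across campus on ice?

That appearance is expected, and carrying the tube on ice did no harm. Vesicles are roughly spherical in solution, but they partly collapse as they dry on the grid. Uranyl acetate pools in the dent and around the rim, giving the familiar cup shape. Clear edges, a clean background and two matching grids all suggest a good preparation, and 70 to 140 nm is typical for small extracellular vesicles.

You can use the images you have. For the figure:

1. Choose a representative wide field and add a close-up of a few vesicles, each with a scale bar. Keep the dented ones in, since reviewers will recognize them.
2. State the method in the legend, for example: "Transmission electron micrographs of Schwann cell vesicles negatively stained with uranyl acetate. The cup-shaped appearance reflects collapse during staining and drying."
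3. Describe any sizes as approximate, because drying changes the apparent diameter.

If it comes up at group meeting again, a deflated football is a handy comparison. Cryo-EM would preserve the round shape, but you don't need it for this panel.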